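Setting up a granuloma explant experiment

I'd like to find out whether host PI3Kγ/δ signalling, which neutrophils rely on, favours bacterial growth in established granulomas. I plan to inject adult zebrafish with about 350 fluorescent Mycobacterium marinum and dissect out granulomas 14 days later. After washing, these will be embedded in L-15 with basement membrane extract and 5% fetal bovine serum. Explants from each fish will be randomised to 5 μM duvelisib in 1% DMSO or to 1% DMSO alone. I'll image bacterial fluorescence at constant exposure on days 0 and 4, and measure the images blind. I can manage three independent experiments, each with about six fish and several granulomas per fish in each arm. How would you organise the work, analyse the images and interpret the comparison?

Your comparison depends on what duvelisib and its surroundings do besides inhibiting host PI3K. The drug could slow M. marinum directly, but it would need appreciable antibacterial activity at 5 μM or less, after serum binding and passage through the granuloma and mycobacterial envelope. The bacteria lack class I PI3Ks, so I think that is unlikely. A broth growth curve against vehicle is a cheap check.

The 1% DMSO can dampen neutrophil responses somewhat, while serum and matrix supply growth factors that stimulate PI3K. Both arms share these, so they would mainly matter if they disabled the cells or overwhelmed inhibition, which is unlikely at these levels. I would simply confirm in spare explants that live neutrophils persist during culture in both arms.

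I would go ahead as planned. Keep the extract cold until embedding, then culture at about 28–30 °C in humidified air, since L-15 needs no added CO2, and omit antibiotics active against mycobacteria. Use one granuloma per well, randomise within each fish, and count the gel volume when calculating the dose. Take day 0 stacks just before dosing, covering the whole granuloma with an exposure that leaves room for growth without saturation. If you refresh the medium, do so identically in both arms.

Measure background-subtracted integrated fluorescence from summed stacks, with fluorescent area at a fixed threshold as a secondary measure. Calculate each granuloma's log ratio of day 4 to day 0, then compare arms within fish, accounting for experiment. A lower ratio with duvelisib, alongside normal broth growth, supports host PI3Kγ/δ signalling favouring bacterial growth. Attributing that specifically to neutrophils would need neutrophil-deficient explants, since macrophages also use these kinases, and claiming killing would need colony counts. An unchanged ratio argues against a large role, provided controls grew and the drug reduced phospho-Akt or neutrophil motility.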